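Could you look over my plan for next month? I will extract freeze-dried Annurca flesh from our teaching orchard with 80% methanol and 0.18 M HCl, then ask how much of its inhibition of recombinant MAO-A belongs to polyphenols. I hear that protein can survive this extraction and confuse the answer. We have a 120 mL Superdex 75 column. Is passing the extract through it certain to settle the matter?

Your kind of extract does retain thaumatin-like protein, at tens of micromolar, and the fraction holding it inhibits MAO-A in the low micromolar range. Your column is a workable way to separate it, though it has not been shown to beat other methods. Separation alone will not identify that fraction's inhibitor. It is probably the protein, but polyphenols that bind to it or elute with it could be responsible.

1. Reserve some crude extract, because the comparison that counts is within one batch.

2. Run the equivalent of 20–35 mg of flesh on reducing 15% SDS-PAGE next to a known quantity of protein. Coomassie should reveal a major band around 33 kDa, which mass spectrometry can identify if necessary.

3. Measure phenolics by Folin–Ciocalteu as gallic acid equivalents (GAE). Measure protein by Bradford and compare with the band intensity, as polyphenols distort that assay.

4. Inject 1 mL and run at 1 mL/min in 20 mM Tris-HCl, pH 7.8, with 100 mM NaCl, watching 280 nm. Look for protein near 72 mL and polyphenols near 108 and 156 mL.

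5. Free the final pool with 1 mL of 1 M NaOH, and neutralise it at once to limit phenolic breakdown.

6. Verify that the polyphenol pools have no band, and work out your GAE recovery.

7. Assay the reserved crude, every fraction and the recombined polyphenol pools together against matched buffer blanks. Give protein potency in protein units and polyphenol potency in GAE, keeping the scales apart.

If activity holds once you allow for recovery, protein contributes little. If it falls, treat the protein fraction with protease and analyse its phenolics before crediting the protein. I cannot predict which you will see, since its share of whole-extract activity is unknown.

Go ahead with the column, and assign the activity that survives protein removal to the polyphenol-containing fractions.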